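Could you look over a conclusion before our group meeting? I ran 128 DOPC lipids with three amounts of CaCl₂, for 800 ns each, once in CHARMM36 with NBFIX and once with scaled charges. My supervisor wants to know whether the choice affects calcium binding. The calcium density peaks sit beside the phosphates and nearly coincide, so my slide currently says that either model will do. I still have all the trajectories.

Count direct contacts before keeping that slide. NBFIX suppresses calcium–oxygen contact while letting hydrated ions linger at the same depth, so your peaks can coincide despite very different binding.

In every frame, count calcium ions within 0.325 nm of any phosphate or ester carbonyl oxygen, using periodic distances and counting each ion once. Average, then divide by 128. Plot each run against its bulk concentration, which is 55.5 M times the calcium-to-water ratio farthest from the bilayer. On DOPC, expect considerably fewer bound ions with NBFIX.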